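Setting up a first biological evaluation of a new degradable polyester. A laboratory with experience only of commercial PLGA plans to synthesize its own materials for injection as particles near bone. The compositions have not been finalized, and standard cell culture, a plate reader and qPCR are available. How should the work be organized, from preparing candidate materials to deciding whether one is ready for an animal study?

Start with a small family of polymers, since composition strongly affects both degradation and cell response.

- Make four to six, varying hydrophilicity through diol length. Consider tolerability too, since hydrolysis releases the diol. With alpha-ketoglutarate, for example, prefer octanediol, as decanediol particles can suppress osteoblast differentiation. Purify, then obtain NMR and molecular weights.
- Prepare similarly sized particles alongside PLGA. Check endotoxin, residual solvent and degradation at pH 7.4 and 5.
- Screen osteoblast viability at 10 to 1,000 µg/mL on days 1, 3 and 7, including free monomers and cell-free particle blanks.
- Take the best two into marrow stromal cells, measuring ALP per DNA and osteogenic genes on days 7 and 14, and mineral on day 21. Check macrophage cytokines too, with and without lipopolysaccharide.

Move to a small animal pilot when three independent, sterile batches inject cleanly, degrade on schedule and match or beat PLGA at and above the intended dose. Otherwise, revise the composition.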